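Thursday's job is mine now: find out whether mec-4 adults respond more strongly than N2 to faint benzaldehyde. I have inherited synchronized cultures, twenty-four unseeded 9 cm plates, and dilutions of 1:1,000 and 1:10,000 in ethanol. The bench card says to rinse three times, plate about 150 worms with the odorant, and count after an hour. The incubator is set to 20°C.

Those rinses will leave mec-4 huddled for about 15 minutes while N2 follows fresh odor, which could hide the enhancement I am looking for. Subtracting worms at the origin cannot undo a late start.

I will give both strains 15 minutes on plain agar, then spot benzaldehyde and ethanol, and add azide to both 5 minutes afterward. After another 2.5 hours, I will score (odor − control)/(odor + control) from trapped worms alone. The wait comes from experience with one allele, so I will check beforehand that ours separates in time.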